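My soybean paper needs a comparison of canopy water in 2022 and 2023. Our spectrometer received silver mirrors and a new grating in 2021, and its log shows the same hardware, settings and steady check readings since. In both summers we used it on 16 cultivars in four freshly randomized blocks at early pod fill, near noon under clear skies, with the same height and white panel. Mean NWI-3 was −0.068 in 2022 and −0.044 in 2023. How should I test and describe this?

A hasty report would blame the refit and call your year difference uninterpretable, discarding a sound comparison. New mirrors or gratings can offset 970 nm indices despite white referencing, so datasets from opposite sides of an upgrade need simultaneous readings with both configurations. Your refit came in 2021, before either season. One stable configuration produced all these values, and you can analyze them directly.

1. Screen the spectra as you normally would for saturation, poor white readings and plot labeling errors, applying the same rules to both summers.
2. Calculate NWI-3 = (R970 − R880)/(R970 + R880) for each scan. Average repeat scans to get one value per plot, since scans of a single plot are not independent replicates.
3. Fit a mixed model with year, cultivar and their interaction as fixed effects, and block within year as a random effect. Inspect the residuals for outliers and for unequal spread between years.
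4. Report the 2023 minus 2022 contrast with its 95% confidence interval. From your raw means, it is +0.024. No conversion or between-instrument uncertainty term is needed.
5. Examine the interaction. If cultivars responded differently, present their individual changes alongside the overall mean.
6. Describe the direction plainly. Less negative values indicate less canopy water, so an interval wholly above zero supports saying that the canopies held less water at early pod fill in 2023. Discuss likely reasons using your weather and growth records, because the index reflects the amount of foliage as well as its hydration.

In the methods section, name the mirrors, grating and processing settings, and state that they were identical in both seasons.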